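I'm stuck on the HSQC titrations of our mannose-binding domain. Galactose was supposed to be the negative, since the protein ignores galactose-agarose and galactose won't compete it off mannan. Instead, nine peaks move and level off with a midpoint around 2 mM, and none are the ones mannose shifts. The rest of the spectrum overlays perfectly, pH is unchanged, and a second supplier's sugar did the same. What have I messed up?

Probably nothing. Saturable shifts in nine distinct peaks suggest a second site that binds galactose, with a Kd near 2 mM. Mannan competition would miss a separate site, and the resin could fail because binding is weak or the tether obstructs it.

Map those residues onto a structure or model and look for a patch, checking that it doesn't involve a tag. Then repeat the titration, from 0.25 to 20 mM, in saturating mannose and fit all nine peaks together. Unchanged shifts and Kd would support independent sites. A mutation in the patch that removes only the galactose response would settle it.

Try both methyl galactosides too, since needing a free anomeric hydroxyl could explain the resin result. For a replacement negative, screen sucrose or rhamnose alongside matched buffer additions.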